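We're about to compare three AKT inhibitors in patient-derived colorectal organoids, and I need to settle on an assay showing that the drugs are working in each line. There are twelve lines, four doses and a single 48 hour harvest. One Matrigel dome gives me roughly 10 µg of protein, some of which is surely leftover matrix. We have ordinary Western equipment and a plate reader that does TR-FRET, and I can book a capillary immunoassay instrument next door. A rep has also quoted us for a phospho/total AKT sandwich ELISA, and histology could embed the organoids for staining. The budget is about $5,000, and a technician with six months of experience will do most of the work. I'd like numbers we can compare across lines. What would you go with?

I'd use TR-FRET for phospho-PRAS40 Thr246, normalised to total PRAS40. It is a direct AKT substrate, the ratio is largely unaffected by leftover Matrigel, and the no-wash protocol suits your technician. Skip the AKT ELISA, because ATP-competitive inhibitors such as capivasertib and ipatasertib usually raise phospho-AKT while allosteric ones such as MK-2206 lower it. Long, high-dose treatment with ATP-competitive inhibitors can also lower total AKT in some lines, which would inflate that ratio.

You have 144 treated conditions, or 180 with three DMSO domes per line. Two independent runs need 360 wells per target, so one 500-point kit each for phospho and total should cover them plus a pilot and controls. Get quotes first, as that could take most of your budget, and confirm your reader is compatible.

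Pilot two lines with a lysate dilution series to find the linear range and check that one dome is enough. Include a cell-free dome as background and 10 µM capivasertib for two hours as a strong inhibition control. Keep growth factors and feeding times identical, since both affect AKT activity.

At harvest, remove the medium, release the organoids in ice-cold recovery solution with phosphatase inhibitors for a fixed 20 to 30 minutes, spin, and lyse in about 50 µl of supplemented kit buffer. A typical 384-well assay takes 16 µl per target. Freeze the remainder, and put the same pooled lysate on every plate.

Report each ratio as a percentage of that line's DMSO control, alongside its baseline ratio. Four doses will support comparisons at each dose, but only rough IC50s. Flag wells where total PRAS40 collapses, as that may reflect cell death. Weak suppression at 48 hours can also reflect rebound, so retest those lines at two hours.

If the pilot signal is too weak, switch to the capillary instrument with the same targets, since it needs only a microgram or two per sample, though throughput is lower. Keep Westerns for confirming a few lines, and histology for asking whether cells within an organoid respond differently.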